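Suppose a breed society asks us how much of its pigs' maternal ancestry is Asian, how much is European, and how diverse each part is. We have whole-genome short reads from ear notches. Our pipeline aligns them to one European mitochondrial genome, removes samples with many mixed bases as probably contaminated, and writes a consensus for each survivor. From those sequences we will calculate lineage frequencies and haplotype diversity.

Think about which pigs that contamination filter will remove. Reads aligned to another deep lineage can produce spurious mixed positions, even with deep coverage, strict mapping quality and a 15% minor allele cutoff. Sound Asian-lineage samples may therefore fail more often, and we would understate their frequency and lose their rare haplotypes.

So the filter has to wait. First, place every pig on a coding-region tree. Pick a gap-free reference near the base of each lineage, with no nonsense variants and few private mutations. Run all pigs against each reference separately, keeping the settings fixed, and see whether each lineage has fewer mixed and missing sites on its own. Do check, because the evidence for this effect is narrow and its size in pigs may differ.

Now comes the step that protects our answer: build and judge each consensus using that pig's own lineage reference. Exclude samples whose mixed or missing counts exceed the upper quartile plus 1.5 interquartile ranges, setting separate limits if the lineages' distributions differ. Only then calculate frequencies and diversity.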